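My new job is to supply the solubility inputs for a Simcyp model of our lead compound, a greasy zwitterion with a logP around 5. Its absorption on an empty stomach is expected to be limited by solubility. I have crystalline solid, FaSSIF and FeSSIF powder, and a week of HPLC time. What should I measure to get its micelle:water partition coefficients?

I should start with media containing oleic acid and cholesterol, fitting neutral and ionized coefficients to that fasted and fed pair alone. With GSK3640254, oleic acid roughly halves fasted solubility, and standard-media coefficients overpredict fasted exposure, understating the food effect while fed predictions look fine. Supplementing helps there, though it misses fed solubility's pH dependence.

That benefit isn't established for other zwitterions, so I'll run standard media alongside (24 hours, 37 °C, fasted pH 6.5, fed about pH 5). If both states agree within replicate error, standard media will do. Otherwise I'll keep the supplemented fit.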